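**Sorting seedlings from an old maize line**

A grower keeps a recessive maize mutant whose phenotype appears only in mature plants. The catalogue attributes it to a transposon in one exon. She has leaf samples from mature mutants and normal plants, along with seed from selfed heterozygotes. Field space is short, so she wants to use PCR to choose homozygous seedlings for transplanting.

Her first reactions should use the mature plants, whose phenotypes are known. A line can look exactly as described without carrying the listed lesion at the listed position.

Amplify across the site in mutant and normal DNA. A real insertion should enlarge or abolish the mutant product. If it disappears, amplify another locus to check the DNA, and sequence a transposon junction. A confirmed insertion justifies a three-primer assay.

A normal-sized band in homozygous mutants rules that assay out. Flanking primers would call every seedling normal, and adding a transposon primer would leave the misleading band in place. She should then choose a molecularly confirmed allele, or sequence both parents for a tightly linked polymorphism and validate it on known genotypes.

The Drosophila gene ebony illustrates the choice. The annotated exon 2 insertion of e^1 is an unreliable target, whereas e^11 has a deletion of about 500 bp that ordinary PCR reveals, and lacks detectable protein despite elevated mRNA. Experience differs between laboratories, and flies cannot predict a maize line, so test the material in hand.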